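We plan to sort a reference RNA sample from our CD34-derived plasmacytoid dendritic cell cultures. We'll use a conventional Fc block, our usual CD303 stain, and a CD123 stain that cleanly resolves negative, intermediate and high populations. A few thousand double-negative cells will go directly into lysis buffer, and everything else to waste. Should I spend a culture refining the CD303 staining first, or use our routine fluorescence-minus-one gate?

RNA decay after sorting is the common concern, but collecting into lysis buffer deals with it.

Your gate does compare a reagent with no reagent, which lets incidental binding masquerade as the real thing. CD123-intermediate cells may well appear falsely CD303-positive, probably through CD64, despite your block. Anyone counting positive cells would want human IgG combined with a commercial Fc blocker.

To hurt you, though, the extra signal would have to change which cells you keep. Intermediate cells fail your CD123-negative gate whether their CD303 staining is real, false or absent. Nor can added fluorescence push a positive cell into a negative gate.

Take the second option and save the culture. Set your routine gate and collect the double-negative cells.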